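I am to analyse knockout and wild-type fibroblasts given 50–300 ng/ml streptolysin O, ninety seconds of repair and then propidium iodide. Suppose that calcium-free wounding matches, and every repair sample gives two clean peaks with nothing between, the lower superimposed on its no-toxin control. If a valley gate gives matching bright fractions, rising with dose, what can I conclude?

I would be reducing a continuous signal to yes or no, which undercounts whenever weak positives sit on the negative side. In this assay, partly resealed cells can do that, making a defective line look healthy. Labs differ on whether they see it, so the thing to check is the histogram.

Such cells would have to shift the dim peak right or occupy the gap. In the case supposed, the gap is empty and the dim cells match unwounded ones. Repair reads as all-or-none, even early and across doses, so a tighter gate would count essentially the same cells.

I will keep the valley gate, plot the bright fraction against dose, and report no detectable repair defect under these conditions.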